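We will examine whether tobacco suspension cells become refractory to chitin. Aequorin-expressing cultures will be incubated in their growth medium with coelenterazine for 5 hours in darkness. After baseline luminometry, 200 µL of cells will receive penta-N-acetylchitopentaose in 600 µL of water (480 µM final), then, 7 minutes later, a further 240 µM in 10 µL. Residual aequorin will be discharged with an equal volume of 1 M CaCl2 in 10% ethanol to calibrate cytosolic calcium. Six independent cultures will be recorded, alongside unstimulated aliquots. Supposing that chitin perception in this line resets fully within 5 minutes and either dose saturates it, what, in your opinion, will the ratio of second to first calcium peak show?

With full resetting and two saturating doses, the ratio should be near one. Suppose it instead came out low while the unstimulated aliquots stayed flat. Those aliquots cannot reveal anything caused by the addition itself, and the two additions are very different.

The oligosaccharide might disturb the cells osmotically, but it contributes only about 0.5 mOsm against roughly 200 mOsm in typical medium, which is negligible. Its solvent matters far more. Adding 600 µL of water to 200 µL of culture cuts osmolarity fourfold, to roughly 50 mOsm. Such a hypo-osmotic shock itself evokes a large calcium transient in tobacco cells, plausibly rivalling or exceeding the chitin response. The second addition changes the volume by only about 1% and gives no comparable shock. Aequorin consumption could also shrink the second light signal, but calibration against the aequorin remaining at each moment corrects this.

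The ratio will therefore probably fall well below one, falsely suggesting refractoriness, because the first peak combines osmotic shock with chitin while the second reflects chitin alone. Both doses should be delivered in equal small volumes, such as 10 µL, of conditioned medium. Vehicle alone, and vehicle followed by chitin at 7 minutes, would then provide the proper comparisons.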